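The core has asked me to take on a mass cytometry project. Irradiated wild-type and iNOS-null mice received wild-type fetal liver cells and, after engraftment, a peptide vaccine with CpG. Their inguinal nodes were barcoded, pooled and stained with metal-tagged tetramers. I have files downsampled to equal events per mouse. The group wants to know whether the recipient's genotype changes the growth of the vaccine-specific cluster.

Before any clustering, I need whole-node cell counts showing whether vaccination enlarged the nodes in each recipient type. Equal event numbers have erased that information. I'll request the counts taken before pooling, matching unvaccinated recipients, and unirradiated mice of both genotypes with and without vaccine. Missing groups will have to be run.

For each group, my measure is the vaccinated geometric mean divided by its own unvaccinated geometric mean, first for all cells and then for tetramer-negative lymphocytes. I'll compare these through the group-by-vaccination interaction on log counts, with confidence intervals.

Using fetal liver still leaves me with an irradiated iNOS-null host, which may fail to retain passing lymphocytes even though an intact null mouse manages it. A small cluster could then reflect scarce precursors that actually divided more. Cluster percentages wouldn't fix this, because priming conditions would still differ.

There is little evidence on how widely this happens. If my ratios agree, I'll compare absolute specific numbers against the pattern in unirradiated mice. If null recipients alone stay near one, I'll explain that growth cannot be judged.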